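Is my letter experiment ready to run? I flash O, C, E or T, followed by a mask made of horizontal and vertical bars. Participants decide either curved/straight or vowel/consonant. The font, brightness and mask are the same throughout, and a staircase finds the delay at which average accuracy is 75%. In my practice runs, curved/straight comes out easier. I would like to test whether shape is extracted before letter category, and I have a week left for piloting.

Spend that week finding out whether each letter is equally detectable. Your bars may hide E and T better than O and C. If so, "I saw nothing" means "probably straight", but says nothing about vowels. Suppose straight letters were seen 30% of the time and curved ones 70%. Always guessing "straight" when nothing appeared would add ten percentage points to shape accuracy alone. Your staircase averages over this.

Ask only "present or absent?", leaving half the trials blank. Jitter the mask's position and mix all letters across delays from chance to ceiling. For each person, letter and delay, subtract z(false-alarm rate) from z(hit rate) to get d′, using the same blanks for every letter, and bootstrap confidence intervals.

Compare letters at the middle delays. Thicken or brighten the faint ones, or change the mask, and repeat until detection is similar. Then freeze each letter's settings for both tasks.

This fix is reasoned rather than proven, so keep a detection block in the real experiment to check that the match holds.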